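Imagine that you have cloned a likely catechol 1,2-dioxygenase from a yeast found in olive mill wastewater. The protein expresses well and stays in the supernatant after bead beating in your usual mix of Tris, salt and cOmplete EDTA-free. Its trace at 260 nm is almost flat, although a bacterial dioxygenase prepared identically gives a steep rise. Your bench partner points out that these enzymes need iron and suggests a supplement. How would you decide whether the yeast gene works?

The bacterial control shows only that the bacterial enzyme tolerates your buffer. A yeast counterpart can be left with a small fraction of its activity by cOmplete EDTA-free, so test the cocktail before the iron. This warning rests on a single enzyme, but you can easily check yours.

Harvest new cells and break half with cocktail and half without, keeping both cold, near pH 7.5 and free of EDTA. Go straight to the spectrophotometer, because frozen or day-old extract can mislead you too. Read at 260 nm in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol at 20-25°C. Keep your positive control and correct for the empty vector.

Now put the cocktail back into a sample of the clean extract, at the same concentration and for as long as before. If leaving it out revealed activity and putting it back suppresses that activity, the gene works and your buffer was hiding it. Iron loading becomes worth pursuing if the fresh, clean extract also does nothing.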